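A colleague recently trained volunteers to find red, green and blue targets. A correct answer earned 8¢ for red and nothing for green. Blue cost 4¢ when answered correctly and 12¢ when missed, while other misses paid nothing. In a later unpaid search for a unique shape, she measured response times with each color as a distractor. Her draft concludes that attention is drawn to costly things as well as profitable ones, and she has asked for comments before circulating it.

Apparent capture by a loss color can arise when finding that color saves money. Subtract the expected payoff for a miss from that for a correct answer. Blue gives −4 − (−12) = +8¢, exactly the incentive for red. Her design therefore rewarded attention to both and cannot support her conclusion.

The essential repair is to rerun training with every error and timeout worth zero. Correct responses to the loss color should bring −10¢ with probability 0.8 and +10¢ otherwise. Reverse these probabilities for gain, and pay nothing for neutral. The incentives become −6¢, +6¢ and zero. She may fear that volunteers will abandon the loss target, but they largely keep responding.

She should counterbalance colors, provide $10 to start, and explain only that winning and losing are possible. I suggest 600 trials with an 800 ms deadline, piloted by inspecting accuracy and timeouts by color and block.

Somewhat lower accuracy would still leave the loss color with fewer learning opportunities. Her program should tally correct answers and always show whichever color trails, choosing randomly among ties. She can expect about a fifth more loss trials than gain trials.

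The shape test needs gain, loss, neutral and no-trained-color conditions. Trained neutral is the baseline, because former targets can distract without any payoff. She should establish gain capture, contrast gain with loss directly, and evaluate loss against neutral with a Bayes factor. The effects are small enough that 45 volunteers would be marginal.

Afterward, she should ask why money came and went, classify anyone mentioning color as aware, and test awareness by distractor condition. Spotting a color in order to withhold a response predicts capture, particularly in aware volunteers. Finding neither capture nor an interaction weakens that account without eliminating it.

That reinforcement explains her original result remains an inference. Randomly assigning volunteers to the two schedules would test it.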